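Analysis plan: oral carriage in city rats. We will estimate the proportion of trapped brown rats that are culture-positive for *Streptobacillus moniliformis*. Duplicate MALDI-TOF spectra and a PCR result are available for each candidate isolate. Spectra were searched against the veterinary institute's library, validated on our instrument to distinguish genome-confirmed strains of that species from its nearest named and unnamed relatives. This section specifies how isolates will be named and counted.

Closely related species share many protein peaks, so a high score supports a species name only if the nearest alternatives can be told apart. When those alternatives are missing from a library, a sister species can exceed 2.0 and also pass PCR, leaving only the genus established. Our library has been validated against those relatives, so we will use routine calls without additional sequencing.

An isolate will count as *S. moniliformis* when run controls pass and both spectra rank that species first at 2.0 or above. PCR will be recorded as supporting information. Low-scoring or discordant spectra will be repeated from a fresh extraction, and isolates that remain unresolved will be listed separately.

Culture-positive prevalence will be the number of rats with at least one accepted isolate divided by the number cultured, reported with a 95% Wilson interval.

Because findings on discrimination are limited and differ among laboratories, the analyst will check that the validation record covers the library version used and cite it in the report.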